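When does a correction add an error of its own? I have been reading that RNA sequencing counts are scaled as though every gene kept pace with total reads. Many don't, and the trends left behind can create or erase correlations between genes.

Then there is a yeast repair assay, scored against colonies from an uncut control plasmid. In one helicase mutant that control itself fails, probably owing to its telomere repeats, and a low count flatters repair. In both, nobody can trust the quotient without examining the reference separately.

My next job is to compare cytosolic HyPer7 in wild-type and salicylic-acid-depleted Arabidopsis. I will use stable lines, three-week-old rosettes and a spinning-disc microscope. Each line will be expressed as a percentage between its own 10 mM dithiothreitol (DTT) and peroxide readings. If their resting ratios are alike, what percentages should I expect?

DTT is my control plasmid, supposedly indifferent to genotype. Mine sets a zero, however, so the danger is a reading that is too high. That would make the depleted line look more reduced, perhaps even negative, with no real difference behind it.

In salicylic-acid-depleted Nicotiana benthamiana, DTT can oxidise HyPer7, probably through peroxide produced under reductive stress. The evidence comes from transient expression in that one species, so for Arabidopsis I have only a suspicion. I will read DTT and mock at three minutes in both lines, where a usable floor should fall below mock. If it doesn't, I will try cytosolic ascorbate peroxidase alone, checked against plants without it. Should that fail too, I will use wild-type endpoints and label them as such, or report ratios relative to wild-type mock if the maxima differ.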